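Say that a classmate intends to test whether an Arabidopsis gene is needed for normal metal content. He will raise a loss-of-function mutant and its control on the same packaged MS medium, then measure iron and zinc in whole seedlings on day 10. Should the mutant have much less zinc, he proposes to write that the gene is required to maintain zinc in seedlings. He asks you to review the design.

**Question 1. What should he establish before sowing, and why is a shared medium not enough?**

He should establish from the full formulation whether the package contains citrate, including ferric citrate. Standard MS lacks it, but one premix is reported to have 50 µM. Iron in 10-day seedlings falls as citrate rises from 0 to 100 µM, and citrate can draw out a mutant zinc deficit that is not otherwise clear at that age. The gap between genotypes can thus depend on the medium they share. If citrate is absent, he can keep his product.

**Question 2. What can he do if citrate is present or undisclosed?**

One workable design uses MS assembled from its salts. A litre contains, in milligrams, NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370, KH₂PO₄ 170, FeSO₄·7H₂O 27.8, Na₂EDTA·2H₂O 37.3, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, H₃BO₃ 6.2, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.

He portions out one batch, sets citrate at 0, 50 and 100 µM, and corrects each portion to pH 5.7. Both genotypes go on these three media and on the packaged one. He takes three replicates of about 200 seedlings on day 10, and three of about 100 around day 13, since a deficit may show later without citrate. After four distilled-water rinses and three days of drying at 75°C, he weighs the samples and measures them by ICP-MS.

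**Question 3. How should he decide what to write?**

He calculates mutant-to-control ratios without mixing totals and concentrations, and tests the genotype-by-citrate interaction at both ages. Ratios that hold everywhere let him keep the packaged medium. A departure on that medium alone should send him looking for a different ingredient. If he cannot run the comparison, he names the product and confines his claim to it and the age sampled. If zinc is low only with citrate or only in older seedlings, he should write that the gene is needed for normal zinc under those conditions.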